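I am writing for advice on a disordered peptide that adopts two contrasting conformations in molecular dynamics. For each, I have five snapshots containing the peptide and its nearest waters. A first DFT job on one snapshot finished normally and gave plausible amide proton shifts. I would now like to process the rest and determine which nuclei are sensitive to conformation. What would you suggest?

What catches my eye is that you have only five snapshots per conformation, each with its own water arrangement. Those waters perturb shifts differently in every frame, particularly for protons and side chains, and can obscure most conformational differences. One plausible result cannot reveal that spread.

I would proceed as follows.

1. Relax the peptides with PM7 while holding the waters fixed, then strip the waters away.
2. Get empirical predictions from SPARTA+, PPM or UCBShift-X. For the nuclei they cover, expect discrimination comparable to DFT or better.
3. Obtain GIAO shifts using only COSMO (ε = 78.4). Your amide protons will look worse, but a bias shared by both conformations leaves their difference intact. Be wary where an amide switches between solvent and internal hydrogen bonding.
4. For every nucleus, whatever its type, divide the gap between means by the square root of the average of the two variances. Accept scores above 3.29, expecting only a minority to qualify.

Laboratories disagree about how much explicit water hurts. Verify it for your peptide by scoring a small region both hydrated and stripped.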